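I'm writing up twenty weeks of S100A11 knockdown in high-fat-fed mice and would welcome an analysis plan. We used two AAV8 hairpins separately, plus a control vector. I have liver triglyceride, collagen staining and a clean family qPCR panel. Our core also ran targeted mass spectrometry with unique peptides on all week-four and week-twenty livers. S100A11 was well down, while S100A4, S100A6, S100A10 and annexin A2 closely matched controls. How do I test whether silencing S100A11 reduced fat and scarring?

The standard approach is to confirm target loss, check relatives by qPCR and compare groups. Its weakness is that months of S100A11 silencing can lower liver S100A10 protein without lowering the transcript, which may flatter fibrosis results and obscure an antitumor effect. Reports on S100A10 are mixed, particularly for fat, so check the protein in each new model.

Your mass spectrometry already answers this. S100A10 protein held steady in the treated livers, both early and late. You can use the standard analysis without an S100A10-only arm or a rescue.

1. Report the remaining S100A11 for each hairpin at each time.
2. Express triglyceride per gram of liver, and measure collagen area blind to group.
3. Using one value per mouse, compare each hairpin with the control by Dunnett's test, and give confidence intervals.
4. Put the peptide measurements in your validation figure.

If both hairpins lower fat and collagen, you can reasonably attribute those improvements to S100A11 silencing in this model.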